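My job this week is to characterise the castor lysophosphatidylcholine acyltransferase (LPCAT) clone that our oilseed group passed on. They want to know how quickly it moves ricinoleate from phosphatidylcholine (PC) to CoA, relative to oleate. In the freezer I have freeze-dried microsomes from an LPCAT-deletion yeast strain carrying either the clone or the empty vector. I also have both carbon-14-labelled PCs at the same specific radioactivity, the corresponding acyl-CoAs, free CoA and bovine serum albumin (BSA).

Most people would start by trapping the product with BSA and cold oleoyl-CoA, then counting the aqueous acyl-CoA. That would probably give me the preference backwards. The yeast's thioesterases attack ricinoleoyl-CoA around five times as fast as oleoyl-CoA even before BSA is added, and BSA then shelters oleoyl-CoA while leaving ricinoleoyl-CoA exposed. The cold pool does not stop this. I should expect roughly four fifths of the released label as free ricinoleic acid, with hardly any as its CoA ester, so the chloroform phase matters most.

I will begin by checking how well each acyl-CoA lasts with empty-vector microsomes at my assay's BSA concentration.

For the reaction, I will deliver 9 nmol of an equimolar mix of the labelled PCs to microsomes containing about 40 µg protein. Then I will add 200 nmol CoA, 1 mg BSA and 10 nmol cold oleoyl-CoA in 100 µl phosphate buffer at pH 7.2, and allow one hour at 30 °C.

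Since phospholipases make free acid too, I need two controls. One uses the empty vector. The other contains the CoA scavenger DTNB (dithionitrobenzoic acid), in excess over all free thiols, and should show mere traces of both products if release needs CoA. A tube without added CoA won't do, because hydrolysis of the cold ester supplies enough to sustain about half the release.

After extracting with acetic acid and chloroform/methanol, I will keep everything. The chloroform goes onto a thin-layer plate so that I can count each free acid. Most acyl-CoA clings to the denatured BSA, so I will wash protein and aqueous phase together three times with chloroform, then saponify, acidify, extract, separate and count.

For each acyl group, transfer = (acyl-CoA dpm + free acid dpm − empty-vector total dpm) / specific radioactivity. The ricinoleate total divided by the oleate total is the number I will hand back.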